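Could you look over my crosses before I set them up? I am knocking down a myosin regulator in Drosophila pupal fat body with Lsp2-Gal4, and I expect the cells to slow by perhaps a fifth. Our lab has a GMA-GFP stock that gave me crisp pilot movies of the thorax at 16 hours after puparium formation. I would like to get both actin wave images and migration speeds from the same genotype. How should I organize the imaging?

Build the crosses with LifeAct-GFP, which does not significantly change speed in these cells with your driver. Utrophin-GFP slows them and visibly distorts actin. GMA-GFP also shifts speed, apparently downwards, but without those distortions, so neither your crisp pilot nor its earlier use in fat body clears it. Even a modest shift could confuse an effect of one fifth.

Then check your LifeAct insertion, since expression level may matter and no reporter is proven inert.

1. Drive nuclear mCherry with and without LifeAct-GFP.
2. Film about 20 pupae per genotype for three hours from your usual stage, using low-magnification widefield imaging every 90 seconds.
3. Track thoracic nuclei in Z projections, correct errors and keep tracks lasting at least 90 minutes.
4. Divide path length by duration and average per pupa. Expect about 3 µm/min.
5. Calculate reporter speed divided by control speed, minus one, with a confidence interval across pupae.

Proceed if that interval excludes a bias approaching your expected effect and confocal movies show normal waves peaking at the cell rear.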